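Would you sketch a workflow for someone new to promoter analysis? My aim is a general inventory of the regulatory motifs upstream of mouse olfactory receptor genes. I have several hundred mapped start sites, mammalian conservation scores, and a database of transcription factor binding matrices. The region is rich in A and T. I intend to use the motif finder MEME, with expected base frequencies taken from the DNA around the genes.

Run MEME under two backgrounds, meaning two models of chance DNA, and keep both outputs. In these promoters, a local background makes it overlook the real homeodomain motif, while a genome-wide promoter background reveals homeodomain-like ones. The dominant GC-rich motif appears either way, so finding it does not show that your inventory is complete.

1. Extract 200 bases upstream of each start site and discard near-duplicates.
2. Fit a second-order Markov background to a few kilobases around the sites, and another to 1-kb promoters throughout the genome. Search with otherwise identical settings.
3. Mask the dominant motif and TATA boxes, then search again. With a local background, this restores the homeodomain motif in the program MotifSampler, but not in MEME.
4. Use your matrices to scan for known motifs that every search misses.
5. Since the genome-wide model could conceivably promote junk AT-rich words, repeat its search on a few dinucleotide-preserving shuffles of your promoters.

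List an extra motif only when it scores above the shuffles and its sites show greater conservation than other promoter bases.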